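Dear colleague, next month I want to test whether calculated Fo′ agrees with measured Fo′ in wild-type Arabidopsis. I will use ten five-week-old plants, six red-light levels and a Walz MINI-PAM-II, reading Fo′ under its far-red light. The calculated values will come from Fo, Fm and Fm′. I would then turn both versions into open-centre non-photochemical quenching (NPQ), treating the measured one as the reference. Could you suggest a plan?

Secure your reference first. On this model, far-red can slightly increase the measuring intensity, so Fo′ reads high and open-centre NPQ reads low. With a true Fo/Fo′ of, say, 1.08, a 2% rise would cost about a quarter of the NPQ.

Before clipping in a leaf, alternate far-red on and off over an inert fluorescent standard and a non-fluorescent blank, at your intended settings. Leave the data alone if both hold steady. Otherwise, the place to begin is corrected reading = (reading − blank offset)/r, where r is the standard's on/off ratio after offset removal. See whether that eliminates the step on another standard of different brightness before applying it to all far-red readings.

Treat photosystem I fluorescence consistently, for example with one constant subtraction, and compute (Fo/Fo′ − 1) × Fm/Fo for both versions.

The usual calculated Fo′ assumes equal quenching in open and closed centres, so it simply returns Fm/Fm′ − 1. In wild-type Arabidopsis, measured open-centre NPQ stays about a third below that after correction. Use the checked measurement as your reference, and report the remaining disagreement as a result.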